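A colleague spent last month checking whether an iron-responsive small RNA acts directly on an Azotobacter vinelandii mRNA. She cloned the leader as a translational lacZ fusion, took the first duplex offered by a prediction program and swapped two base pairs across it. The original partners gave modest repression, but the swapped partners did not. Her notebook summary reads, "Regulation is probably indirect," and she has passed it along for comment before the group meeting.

The summary should say "inconclusive." Her design assumes that the swapped small RNA bases have only one partner on this message. If they also pair elsewhere, she disrupted two duplexes and restored one. When repression needs both, that produces her result even with entirely direct regulation.

The most useful next step needs no bench work. She should take about 10–15 nucleotides spanning the swap and look for complements throughout the leader and the start of the coding sequence, counting wobble pairs. She should rerun the program with its first answer masked and also check by eye. A short match outside the ribosome-binding site is worth keeping.

If another site turns up, she should draw it separately, find the two bases opposite the swap and change them to fit. The Shine-Dalgarno core, start codon and nearby structure must survive. She then needs just two more fusions, one changed at the new site and one with all four substitutions.

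All four fusions should be assayed side by side with empty vector, unaltered RNA and swapped RNA. Repression is vector activity divided by activity with the RNA, worked out within each fusion because the substitutions may affect translation themselves.

Should only the four-substitution fusion respond well to the swapped RNA and escape the unaltered one, both sites matter. Should each single-site fusion respond to both RNAs, either site probably suffices. She should therefore not dismiss her first site if the unaltered RNA still represses its mutant. Gel shifts of the four-substitution leader with each RNA would check the switch, although proving that two molecules bind together would take a stoichiometry measurement.

This explanation has little precedent, and several other targets with multiple sites need only one. If the search is empty or the combined repair fails, indirect regulation becomes a reasonable possibility, alongside a misfolded RNA or an incorrectly predicted duplex.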